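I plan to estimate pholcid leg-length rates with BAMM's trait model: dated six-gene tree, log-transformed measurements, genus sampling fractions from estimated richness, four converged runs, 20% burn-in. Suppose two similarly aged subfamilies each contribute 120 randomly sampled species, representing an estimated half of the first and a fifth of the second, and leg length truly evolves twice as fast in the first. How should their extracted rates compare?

If four converged runs returned the wrong rate ratio, the cause would have to lie in an input they all shared. The estimated richness is an obvious suspect, since convergence cannot show whether a half and a fifth are the true sampling fractions. Those fractions, however, belong to BAMM's speciation-extinction likelihood. The trait model uses Brownian change along the branches of the supplied tree, and the expected squared difference between two species depends on the rate and the time separating them, regardless of how many relatives were omitted. Random sampling removes information without systematically changing that rate, so even substantial richness errors would not create or erase the contrast.

A second shared input is the set of measurements and branch lengths. Measurement error or within-species variation can look like rapid evolution between close relatives, and the more densely sampled subfamily might contain more very recent splits. Yet both contribute 120 tips over a similar time span, so their branch lengths should be broadly comparable, and differences in leg length among pholcid species are generally large relative to measurement error. Dating error would have to distort one subfamily's durations about twofold relative to the other's to erase the difference, which is unlikely on a jointly dated tree.

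What remains is ordinary estimation uncertainty. With 120 species, each Brownian rate has a rough relative standard error of 13%, giving about 18% on the ratio. BAMM's prior on rate shifts can also pull the estimates towards each other, especially if some posterior samples omit the shift.

The first subfamily's extracted rate should therefore be about twice the second's, with a rough plausible range of 1.4 to 2.8 times and perhaps slight shrinkage towards equality. This refers to the variance of log leg length accumulated per unit time. The unequal sampling fractions require no correction to that comparison.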